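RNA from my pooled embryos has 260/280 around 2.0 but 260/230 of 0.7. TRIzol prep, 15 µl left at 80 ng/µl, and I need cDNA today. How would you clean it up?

I'd skip the cleanup and make the cDNA. That ratio usually reflects a little guanidinium carryover, which looks worse in dilute RNA and rarely inhibits reverse transcription. You only have 1.2 µg, so losing RNA is the bigger risk.

Check the spectrum first. If it peaks at 260 nm, use 3 to 5 µl in a 20 µl reaction, with your usual DNase step and a no-RT control. For qPCR, you can test inhibition with a second RT using fourfold less RNA, which should come up about two cycles later. A clearly smaller gap suggests inhibition.

If you see that, or a peak near 270 nm indicating phenol, reprecipitate. Bring the RNA to 100 µl with RNase-free water, then add 10 µl of 3 M sodium acetate (pH 5.2), 1 µl of GlycoBlue and 275 µl of ethanol. Chill at −20 °C for 30 to 60 minutes and spin at top speed for 20 minutes at 4 °C. Wash twice with 75% ethanol, remove the last droplets, air dry briefly and dissolve in 10 µl.

A low-elution RNA cleanup column is a good alternative if you have one handy, and takes about 15 minutes.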